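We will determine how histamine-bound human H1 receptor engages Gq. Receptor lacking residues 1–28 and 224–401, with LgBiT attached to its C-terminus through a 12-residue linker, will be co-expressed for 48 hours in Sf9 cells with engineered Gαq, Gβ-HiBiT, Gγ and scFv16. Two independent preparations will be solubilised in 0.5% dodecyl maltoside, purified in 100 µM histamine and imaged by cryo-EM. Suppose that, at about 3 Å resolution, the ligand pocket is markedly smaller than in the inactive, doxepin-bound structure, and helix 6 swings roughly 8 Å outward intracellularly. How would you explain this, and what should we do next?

NanoBiT tethering was developed on class B receptor complexes. It relies on an accessible cytoplasmic C-terminus and enough flexibility for the G protein to dock naturally. H1 has little tail beyond helix 8, so LgBiT could conceivably hinder coupling, but the 12-residue linker provides roughly 4 nm of maximum reach. A flexible tether mainly raises local G-protein concentration. To explain these observations artificially, it would have to both open helix 6 and contract a pocket across the membrane, which is unlikely.

Loop truncation likewise assumes that the removed sequence is dispensable for core coupling. Residues 224–401 lie in the long, largely disordered third intracellular loop, so the pocket and principal Gq-binding cavity remain. Peripheral contacts may be lost, but that would limit the completeness of the interface without overturning the activation mechanism.

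The likeliest explanation is ordinary agonist activation. Small, polar histamine links Asp107 in helix 3 with residues on helices 5 and 6, drawing the pocket inward. Rearrangement of the conserved core switches then opens the cytoplasmic face for the Gαq α5 helix, with 8 Å being a reasonable displacement. Bulky doxepin holds the pocket open and restrains the toggle tryptophan. Next, confirm the ligand and interface density in both preparations, then mutate the observed contacts in full-length receptor without LgBiT and measure histamine concentration responses by IP1 accumulation or Gq BRET, controlling for surface expression. The model predicts that breaking histamine's bridge between helices 3 and 6 will weaken activation.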